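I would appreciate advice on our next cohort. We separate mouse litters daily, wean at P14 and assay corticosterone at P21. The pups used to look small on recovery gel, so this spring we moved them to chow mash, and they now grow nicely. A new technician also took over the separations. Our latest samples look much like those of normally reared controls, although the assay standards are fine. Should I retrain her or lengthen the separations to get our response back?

The pups began growing well when you replaced their gel, and that change could also explain the corticosterone. Incomplete recovery gel, low in protein and fat and without vitamins, tends to produce light pups with high values. On complete chow, both measures can resemble controls even when separation is performed correctly. Your earlier response may have been partly malnutrition, so hold off on retraining or longer separations.

Check the old gel's composition sheet. Then plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it.

Since staff changed too, and the evidence on diet is limited, have the same technician run several litters each of controls, separated pups on mash and separated pups on gel. Agree on humane endpoints for poor growth beforehand. To isolate separation itself, add unseparated pups weaned early onto each diet.

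If you want adequately nourished animals, keep the mash and consider behavior or stress reactivity as your outcome. If you need the resting rise, gel alone has better support, but report it as combined separation and nutritional stress. Do not size a mash cohort from your gel results, even with a discount.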